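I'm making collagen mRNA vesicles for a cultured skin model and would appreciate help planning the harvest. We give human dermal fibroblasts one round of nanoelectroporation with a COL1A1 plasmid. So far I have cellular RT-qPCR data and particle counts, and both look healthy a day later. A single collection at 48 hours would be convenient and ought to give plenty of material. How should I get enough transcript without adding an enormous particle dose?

Your particle dose depends on copies per vesicle, and a long collection can drive that figure down. Loading after nanoelectroporation can be brief. The message in vesicles may reach its maximum by about hour 8, with no detectable lag behind the cells, whereas shedding is greatest around hour 12. Cells can go on expressing and shedding after loading has dropped, so much of your 48 hours could simply dilute the product.

Find the useful period before scaling up. The timings above come from sparse evidence in stem cells with transcripts of about 1,500 nucleotides, and yours is considerably longer.

First, set up plasmid-porated, buffer-porated and untouched fibroblasts in replicate. You need both controls because fibroblasts make their own collagen mRNA and pulses alone stimulate shedding.

Second, take off all the medium at 4, 8, 12, 16, 20, 24, 28 and 32 hours, refeeding each time. Save even the earliest sample.

Third, recover small vesicles from each by size exclusion and count the total particles.

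Fourth, digest the extracted RNA with DNase and measure total COL1A1 copies against a dilution series of synthetic mRNA. Include reactions with reverse transcriptase omitted, so that you can distinguish early RNA from plasmid carryover.

Fifth, divide copies by particles for each interval. Then, for each possible finish time, add up all copies collected so far to get yield, and divide by all particles collected so far to get pooled loading. Finish when another interval would bring many particles and hardly any transcript. Pencil in hours 0–16, but given your dose constraint, also evaluate finishing at 8–12 hours.

Last, check that the pool contains the full-length message, since a short PCR product can come from fragments. Confirm that it raises collagen protein in recipient cells above the level seen with control vesicles.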